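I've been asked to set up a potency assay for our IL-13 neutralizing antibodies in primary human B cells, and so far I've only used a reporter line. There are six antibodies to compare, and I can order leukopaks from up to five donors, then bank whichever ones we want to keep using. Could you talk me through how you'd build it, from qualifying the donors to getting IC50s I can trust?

I'd measure inhibition of IL-13-induced CD23 by flow at 48 h, using 50,000 to 100,000 negatively selected B cells per well.

- Screen all five donors after freezing, using 0.01 to 100 ng/mL IL-13 and an IL-4 control. Bank three with reproducible CD23 responses, ideally at least threefold in median fluorescence over time-matched untreated wells. Screening on pSTAT6 can overrate donors, since some express more of a truncated IL-13Rα1 that triggers pSTAT6 but can dampen CD23 induction.
- Use one IL-13 lot at each donor's EC80, since IC50 depends on dose.
- Preincubate IL-13 for an hour with ten threefold antibody dilutions in duplicate, avoiding edge wells. Include unstimulated, IL-13-only, isotype and reference antibody controls on every plate.
- Fit four-parameter curves with both plateaus, run three times per donor, and report geometric mean IC50s and potency relative to the reference.

If the window is narrow, try naive B cells or 15-minute pSTAT6, which still measures neutralization of early signaling. IC50s bunching near the molar IL-13 concentration may be ligand-limited, so retest with less cytokine.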